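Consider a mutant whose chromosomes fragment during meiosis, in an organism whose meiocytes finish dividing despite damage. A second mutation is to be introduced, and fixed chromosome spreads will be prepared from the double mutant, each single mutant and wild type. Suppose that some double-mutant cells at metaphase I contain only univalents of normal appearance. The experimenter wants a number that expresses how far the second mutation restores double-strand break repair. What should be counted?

A spread shows a fragment only when the piece lies visibly apart from its chromosome. Restored repair means something stronger, namely that chromosomes which received breaks come through both divisions whole. The method follows from the difference between these two things.

Let f be the fraction of cells visibly fragmented at metaphase I to anaphase I. The remaining 1 − f show no fragments yet. Let h be the share of that remainder in which fragments appear once sister chromatids separate. Provided that cells carry on through meiosis, the fragmented fraction after separation is approximately

s = f + (1 − f)h.

The fraction ending without fragments is then 1 − s = (1 − f)(1 − h). Reporting 1 − f as rescue amounts to assuming that h is zero. Counting more first-division cells sharpens f but says nothing about h.

In male meiosis of Arabidopsis mnd1 dmc1, that assumption fails badly. A large minority of cells have apparently intact univalents, yet almost every cell has fragments in the second division, so h is close to one. A similar gap is not established for other mutant combinations, female meiosis or other organisms, and there s must be compared with f to find out.

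1. Measure f, and compare the damage with that in the original mutant. If it is just as severe, rescue has already failed.
2. If meiosis I looks better, measure s at anaphase II in the same individuals, and note chromatid links. At metaphase II the sisters are still joined, so that stage cannot supply s.
3. Score wild type and both single mutants alike. Exclude unequal numbers of whole chromosomes from the breakage count, because univalents segregate randomly.
4. Compare s with f. A clear rise shows that first-division scoring overstates rescue.

Take as your measure of repair the fraction of anaphase II cells with neither fragments nor links, provided that breaks formed. When s is near one, report defective repair, whatever the improvement in meiosis I.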